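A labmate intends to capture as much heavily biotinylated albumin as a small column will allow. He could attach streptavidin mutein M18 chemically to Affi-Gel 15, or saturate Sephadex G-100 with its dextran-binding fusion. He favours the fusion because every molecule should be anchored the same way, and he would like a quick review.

Capacity figures arise from two quantities multiplied together: ligand per millilitre and targets bound per ligand. This plan considers only the second. Sephadex accepts relatively little fusion protein, so it holds about 0.5 mg of this albumin per ml, while amine-coupled M18 Affi-Gel holds about 1 mg. For any other candidate, estimate mg/ml as ligand density in nmol/ml × targets per ligand × target kDa ÷ 1,000. With space this tight, he should amine-couple 1 mg of M18 per ml of Affi-Gel 15 and load below its capacity.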